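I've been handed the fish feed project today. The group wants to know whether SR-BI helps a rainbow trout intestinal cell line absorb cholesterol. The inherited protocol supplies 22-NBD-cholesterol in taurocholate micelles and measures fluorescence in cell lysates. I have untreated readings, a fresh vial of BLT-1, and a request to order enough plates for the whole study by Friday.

I can't count plates until I know the probe can see the receptor. In Caco-2 cells fed micelles, BLT-1 takes away more than 60% of 21-methylpyrenyl-cholesterol uptake while NBD reads about the same as vehicle. If trout cells behave that way, extra plates would only buy me a more precise null. The evidence is thin and varies by lab, so I need my own checks.

1. I'll order the pyrene probe, with radiolabelled cholesterol as my fallback.

2. I'll offer each fluorescent probe at 5 µM for three hours in lipid mixtures with 2 or 5 mM taurocholate, near and above the micelle threshold. Something like a tenfold gain would reassure me. Little gain would suggest that the probe bypasses its carrier.

3. I mustn't assume NBD is passive. Ezetimibe at 50–100 µM can reduce its uptake in Caco-2, and so can SR-BI deletion in mouse macrophages, though perhaps indirectly. I'll try ezetimibe and SR-BI or NPC1L1 knockdown here.

4. If we add lipoprotein delivery, I'll compare serum, recombinant albumin and carrier-free medium. Albumin matching serum would suggest nonspecific entry. Even pyrene gets in nonspecifically without a carrier, so brightness won't guide me.

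5. I'll wash in buffer with 2 mM taurocholate, lyse in 0.5% SDS, and prepare standards in lysate. My settings will be 330/400 nm for pyrene and 470/530 nm for NBD.

6. I'll pilot 10 µM BLT-1 with both probes. Pyrene falling alone would support specific inhibition. If both fall, I'll ask whether that survives removing SR-BI. If neither moves, I'll check receptor expression and whether the drug works on the trout protein.

7. Then I'll calculate replicates from the effect and variance of whichever tracer responds.

I'll save the spare NBD for lipid droplet work, since it gets esterified and pyrene doesn't detectably. Friday's order will cover only the pilot.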